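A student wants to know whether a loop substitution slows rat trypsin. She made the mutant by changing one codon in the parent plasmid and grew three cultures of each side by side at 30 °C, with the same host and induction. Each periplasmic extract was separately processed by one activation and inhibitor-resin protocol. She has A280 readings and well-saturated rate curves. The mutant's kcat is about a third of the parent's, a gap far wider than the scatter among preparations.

Begin with what the assay measures. If E is the total enzyme concentration from A280 and f is the effective fraction that works, then Vmax = kcat × f × E. Dividing by E gives an apparent kcat equal to f × kcat. For two proteins, it follows that:

observed ratio = true ratio × (f of mutant / f of parent).

The last factor causes trouble when a disulphide-rich enzyme is made from differently coded genes or at different temperatures. Those choices can alter preparation quality enough to shift apparent kcat severalfold, even after inhibitor resin.

Here, however, the plasmids differ at a single codon and every culture was grown at 30 °C. Neither gene background nor temperature can explain the gap, so the ordinary analysis applies.

She should fit v = Vmax[S]/(Km + [S]) for each preparation, divide Vmax by E, and report the mean and spread for each protein. Because the gap far exceeds that spread, she can conclude that the substitution lowers turnover per molecule of purified protein about threefold. Nothing needs to be remade.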